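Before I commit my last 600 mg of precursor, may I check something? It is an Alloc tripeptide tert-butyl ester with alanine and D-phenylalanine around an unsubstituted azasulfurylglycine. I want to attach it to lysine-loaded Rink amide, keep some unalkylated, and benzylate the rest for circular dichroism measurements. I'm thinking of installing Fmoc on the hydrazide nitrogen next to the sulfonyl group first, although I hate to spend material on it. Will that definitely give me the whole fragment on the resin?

The routine move would be to cleave the ester and couple straight away, but with that nitrogen bare the resin can pick up mainly the N-terminal residue. Most of your product would then be two residues short, and a Kaiser test would not warn you, because the amine is consumed either way. The mechanism is unresolved and the evidence is small, though it involves the Fmoc counterpart of your fragment on your resin.

Yes, the protection you describe gives intact incorporation of this fragment. It will cost you two columns and about a third of your material, which is better than risking the whole stock.

Combine the ester with Fmoc-OSu and sodium carbonate, at 1.3 and 1.5 equivalents respectively, in aqueous dioxane. Hold it at 0 °C for 1 hour, then leave it for 18 hours at room temperature. After purification, 1.5 hours in equal volumes of TFA and dichloromethane gives the acid.

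Size the resin batch to the acid you recover, so that you have 1.25 equivalents. Add the same number of equivalents of diisopropylcarbodiimide and of HOBt, shake in DMF for 18 hours, and cap. Judge the coupling by cleaving a little resin for LC-MS.

Two half-hour washes with 20% piperidine will free the hydrazide nitrogen while Alloc keeps the N-terminus covered. Set aside your unalkylated portion. Swell the remainder in DMF and treat it for 18 hours with benzyl bromide and 40% aqueous tetraethylammonium hydroxide, using 3 equivalents of each. This step is less clean, giving half to three-quarters monoalkylated product and usually some dialkylated material, so allow for a final purification.

Before elongating, remove Alloc using 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid for 2 hours, repeat once, and rinse with 0.5% sodium diethyldithiocarbamate.

Commit the precursor to the Fmoc protection, and do it before you touch the ester.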